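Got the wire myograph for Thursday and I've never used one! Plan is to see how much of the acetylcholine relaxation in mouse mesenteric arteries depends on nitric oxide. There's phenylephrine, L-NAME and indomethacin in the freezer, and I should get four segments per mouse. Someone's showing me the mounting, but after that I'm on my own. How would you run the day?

I'd run the four segments in parallel as vehicle, L-NAME (100 µM), indomethacin (10 µM) and both, with an acetylcholine curve before and after treatment.

Dissect in cold Krebs, then equilibrate for 30 minutes at 37 °C with 95% O2/5% CO2. Ask your demonstrator to cover normalization too, usually to 90% of the circumference at 100 mmHg. Wake the vessels with two 60 mM potassium challenges, washing between. Then constrict with phenylephrine and add 10 µM acetylcholine. Relaxation above about 70% suggests healthy endothelium. Keep spare artery on ice, because first mounts often scrape the lining.

For each curve, titrate phenylephrine (usually 1 to 10 µM) to a stable plateau around 70 to 80% of maximum. Add acetylcholine cumulatively from 1 nM to 10 µM in half-log steps, roughly two minutes apart. Wash, incubate with inhibitors for 30 minutes, and repeat with them present. L-NAME strengthens constriction, so use less phenylephrine to match the earlier tone. Dissolve indomethacin in DMSO and match solvent across baths.

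Express relaxation as a percentage of preconstriction, counting mice as your n. Vehicle versus L-NAME estimates nitric oxide dependence, while indomethacin versus both gives it without prostanoids. Expect substantial relaxation to survive both drugs, since endothelium-dependent hyperpolarization is prominent in these arteries.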